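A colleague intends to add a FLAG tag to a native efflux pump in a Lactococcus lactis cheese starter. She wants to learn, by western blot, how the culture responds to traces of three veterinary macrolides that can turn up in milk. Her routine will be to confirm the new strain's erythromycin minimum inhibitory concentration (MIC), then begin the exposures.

Erythromycin cannot vouch for the other macrolides. His6 tagging of Bacillus subtilis VmlR preserves resistance to one drug while reducing resistance to an analogue roughly eightfold, so check this pump for similar unevenness.

She should compare parent, tagged and pump-deletion MICs for each compound. Intermediate resistance, even far above the deletion's, calls for comparing transcript induction with the parent's at subinhibitory doses. If induction differs or little protection remains, she should try retagging. Otherwise, her first choice should be this strain, with exposures and later mutant comparisons based on its own behaviour.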